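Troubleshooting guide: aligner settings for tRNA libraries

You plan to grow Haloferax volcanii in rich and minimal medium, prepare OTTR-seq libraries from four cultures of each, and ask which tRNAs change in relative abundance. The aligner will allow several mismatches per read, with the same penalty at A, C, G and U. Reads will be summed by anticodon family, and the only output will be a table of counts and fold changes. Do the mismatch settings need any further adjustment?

The output here is a count table, so a mismatch matters only if it changes whether or where a read aligns.

Treating the four bases alike causes trouble when misincorporation rates are used to call modifications. In archaeal tRNA sequenced by OTTR-seq, G and C positions with no known modification run higher than A and U positions. They often exceed 5% and reach significance, so a shared 5% cutoff risks false calls. For that job, you would inspect the background at each base and might begin by requiring over 10% at G and C.

Your comparison never declares a position modified. A correctly assigned read adds one to its family's total whether or not it contains a misread G, and there is no per-site rate cutoff to adjust.

Make the usual checks that mapping rates are comparable among libraries and that ambiguous reads are handled consistently. Then keep the equal penalties, normalize the family counts, and test rich against minimal medium as planned.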